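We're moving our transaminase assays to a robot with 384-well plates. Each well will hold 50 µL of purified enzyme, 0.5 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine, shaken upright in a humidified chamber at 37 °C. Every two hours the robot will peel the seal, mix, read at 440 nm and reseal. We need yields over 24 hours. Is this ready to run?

Evaporation is the standard worry with small wells, but sealing and humidification should control it.

I'm more interested in the repeated disturbance of an insoluble signal. Light transmission through particles varies with their arrangement, and automation can't recover material carried off on consumables. This donor produces a red solid, so expect opaque wells with errors in an unknown direction. If it sticks to your seals, every peel will also lower the later yields.

In 96-well plates, the answer is to shake upside down under clear adhesive PCR film, where the solid collects as a transparent, quantifiable layer. I suspect that will transfer, but narrow wells may hold the liquid away from the seal, and your film may behave differently.

Run one pilot with 0.1–1.0 mM pyruvate standards. Seal once, take a baseline, invert, and confirm that the liquid reaches the adhesive without leaking. Start at 600 rpm, turning the plate upright only to read through that same film. After about 24 hours, completed standards should give a straight line. If they don't, use 200 µL in 96-well plates. In either format, replace the peel, mix and reseal commands with turning, reading and turning back.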